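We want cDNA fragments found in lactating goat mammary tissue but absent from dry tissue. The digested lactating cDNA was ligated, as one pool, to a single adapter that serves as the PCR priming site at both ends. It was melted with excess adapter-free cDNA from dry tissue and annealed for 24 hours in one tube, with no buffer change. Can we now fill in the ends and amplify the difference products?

A duplex amplifies exponentially only if both ends acquire working primer sites. In two-adapter suppression subtraction, such duplexes form only after separate reactions are pooled. Abundant single strands dwindle as 1/(kt), with rate constant k and time t, so a long first incubation starves that pairing unless PEG is then raised, say from 5% to 15%.

Here, one adapter serves both ends. Every tester strand that found a tester partner during those 24 hours therefore became a potential template, and nothing depends on leftovers. Dilute, fill in and amplify as usual, without adding PEG.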